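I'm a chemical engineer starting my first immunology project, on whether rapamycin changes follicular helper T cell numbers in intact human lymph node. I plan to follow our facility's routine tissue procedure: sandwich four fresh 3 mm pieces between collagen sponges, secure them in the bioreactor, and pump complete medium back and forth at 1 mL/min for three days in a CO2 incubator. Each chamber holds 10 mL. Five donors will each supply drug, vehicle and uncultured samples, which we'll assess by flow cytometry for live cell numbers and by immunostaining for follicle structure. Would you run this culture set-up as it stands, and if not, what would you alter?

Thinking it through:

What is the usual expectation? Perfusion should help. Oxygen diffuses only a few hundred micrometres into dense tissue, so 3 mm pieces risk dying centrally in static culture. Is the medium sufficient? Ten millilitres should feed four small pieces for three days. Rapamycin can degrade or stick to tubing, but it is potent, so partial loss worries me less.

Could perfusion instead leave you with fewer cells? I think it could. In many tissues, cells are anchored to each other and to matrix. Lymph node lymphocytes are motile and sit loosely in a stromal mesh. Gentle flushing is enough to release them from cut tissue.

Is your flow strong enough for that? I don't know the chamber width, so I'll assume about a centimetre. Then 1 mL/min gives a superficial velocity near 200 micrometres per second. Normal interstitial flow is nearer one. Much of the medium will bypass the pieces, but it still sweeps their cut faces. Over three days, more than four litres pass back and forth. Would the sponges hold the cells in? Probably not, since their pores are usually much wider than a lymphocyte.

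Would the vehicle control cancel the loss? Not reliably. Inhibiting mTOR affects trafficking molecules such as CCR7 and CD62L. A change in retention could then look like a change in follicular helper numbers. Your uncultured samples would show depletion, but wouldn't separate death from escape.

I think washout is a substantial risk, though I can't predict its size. Would slowing the pump fix it? Probably only partly. Lymphocytes crawl out unaided, the sponge would remain open to them, and weaker flow would deliver less oxygen. Counting escaped cells wouldn't restore the follicles either. What is needed is a mount that covers the cut faces but passes nutrients and rapamycin, which suggests a soft, inert gel.

So I would replace the sponges with agarose and keep the perfusion. The recipe rests on limited experimental evidence, as does the finding that lymphoid tissue survives better this way than between sponges. Embed the four pieces in 300 µL of 0.5% agarose at 40 °C and let it set. Secure the gel in the chamber without sponges, add your 10 mL of medium, and pump back and forth at 1 mL/min for the three days.

At harvest, check retention in both arms by dividing cells in the tissue by cells in tissue plus medium, and compare viability with that donor's uncultured sample.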